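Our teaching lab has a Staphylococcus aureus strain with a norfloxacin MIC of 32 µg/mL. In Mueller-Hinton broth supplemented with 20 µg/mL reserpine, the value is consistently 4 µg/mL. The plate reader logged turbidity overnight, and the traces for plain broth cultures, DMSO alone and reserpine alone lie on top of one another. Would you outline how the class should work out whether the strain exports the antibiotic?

Paired MICs like these arise when a pump keeps the internal antibiotic concentration low. Blocking the pump lets more drug accumulate, so less is needed in the broth to stop growth.

A similar drop can appear if the blocker is itself inhibitory. This is why work on Mycoplasma hyopneumoniae starts at 5 µg/mL reserpine, since 20 µg/mL holds that species back. Your superimposed traces show that this staphylococcus has no extra lag, slower growth or reduced yield at 20 µg/mL. The ordinary dose and interpretation therefore stand.

Have the class prepare twofold norfloxacin dilutions with and without 20 µg/mL reserpine, using equal DMSO and equal inocula, and retain your existing controls. After 16 to 20 hours, they should record the lowest concentration without visible growth in each series and divide the unsupplemented value by the supplemented one.

Your figures give eight, which exceeds the usual threshold of four. Students can conclude that efflux probably contributes. NorA is a plausible candidate, although assigning the effect to it would require genetic evidence.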